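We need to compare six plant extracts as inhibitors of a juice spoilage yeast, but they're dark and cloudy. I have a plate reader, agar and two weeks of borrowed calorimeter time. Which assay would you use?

I'd use the calorimeter, since colour and cloudiness don't affect heat flow, and confirm with plate counts. Optical density would be unreliable, and agar diffusion penalises extracts that diffuse poorly.

1. Spend two days on controls, using about 10,000 cells per mL in pasteurised juice at 25 to 28 °C. Half fill the ampoules and keep sugar near 2% by diluting the juice, checking the pressure limit because fermentation produces CO2.
2. Screen each extract at 0.1, 1 and 10 mg dry extract per mL for 48 to 72 hours, matching pH and keeping solvent at 1% or less.
3. Include a solvent control, potassium sorbate at about 500 mg/L, and each extract without yeast, since extracts can oxidise or carry microbes.
4. In week two, run twofold dilutions of the best extracts in triplicate. Rank them by growth rate from the early exponential rise and by delay to a fixed heat flow, as sugars in the extracts can inflate total heat. Both measures could miss an effect on later growth, so before dropping an extract, compare it with the control on a plot of heat flow against cumulative heat, which removes delays.
5. Plate from the ampoules at the end and compare with the starting count to separate killing from stalling.

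If you have fewer than about twelve channels, screen first by mixing the extracts into agar and spotting on the yeast, and save the calorimeter for the best two or three.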